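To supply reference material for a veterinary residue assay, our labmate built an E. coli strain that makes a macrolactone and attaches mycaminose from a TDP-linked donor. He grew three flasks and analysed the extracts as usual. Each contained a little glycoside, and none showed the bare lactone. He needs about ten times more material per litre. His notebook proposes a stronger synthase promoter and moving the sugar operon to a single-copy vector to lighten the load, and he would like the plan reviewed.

He should first compare total molar output with that of a matched strain lacking the sugar genes. Installing a sugar pathway can depress polyketide production severely without any lactone building up. His extracts show that what gets made is glycosylated, but they cannot show how much production has been lost.

1. Grow both strains in biological triplicate. Calibrate lactone and glycoside separately and check the recovery of each, because an amino sugar alters ionization and extraction. Calculate R = (glycoside + remaining lactone) / (lactone in the control), using molar concentrations. If R is far below one, sugar metabolism takes priority. The value 1/R indicates rough headroom and is no promise of a gain. If R is near one, he can turn to the synthase.

2. With a low R, inactivate rmlC, wecDE and vioAB wherever his host carries them. These divert TDP-4-keto-6-deoxy-D-glucose, from which mycaminose is made. Keep rmlA and rmlB, which supply it. This is the change most likely to matter, and it can be worth tenfold or more even when conversion was already complete.

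3. Make the assay cover about 0.5 to 30 times the parent titre, or up to 100 times for combined changes. Run the normal dilution alongside further tenfold and hundredfold dilutions.

4. Try extra copies of the sugar genes in the deletion host. His single-copy plan could lower titre while the competing pathways remain.

5. Then improve the synthase, for example by tuning an editing thioesterase or restoring native docking domains if they were replaced. Expect less than twofold from each.

He should compare every new strain with its parent in triplicate, choose by absolute glycoside titre and recalculate R. These expectations rest mainly on desosamine in one host lineage in flasks, and the reason output falls is unknown. His own deletion strain will show how well they carry over to mycaminose.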